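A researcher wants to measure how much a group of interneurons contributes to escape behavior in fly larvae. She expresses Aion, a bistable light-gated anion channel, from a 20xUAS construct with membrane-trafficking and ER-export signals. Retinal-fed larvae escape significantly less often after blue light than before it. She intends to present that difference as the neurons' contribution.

**Why might the significant difference mislead her?**

With these signals, Aion at 20xUAS can impair behavior before activation. Light may still suppress what remains, giving a significant drop that underestimates the neurons' role. Dark leak and protein overload are possible causes, but neither is proven.

**What should she measure, and how should she act on it?**

She should first compare unlit, retinal-fed experimental larvae with driver-only and effector-only larvae. If they differ, she should eliminate stray light, close the channel with 595 nm light, and retest. A lasting deficit calls for 5xUAS at the same landing site. She should accept that line once it shows a normal baseline, adequate inhibition, and recovery after closing.

**Should every opsin with these signals start at 5xUAS?**

No, the choice depends on the protein. Aion should, because 5xUAS can suffice for silencing, although the evidence covers only one neuron type. The potassium channelrhodopsin KCR1 can leave unlit behavior intact at 20xUAS and is untested at 5xUAS. She would start with its validated 20xUAS lines and run the same controls.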